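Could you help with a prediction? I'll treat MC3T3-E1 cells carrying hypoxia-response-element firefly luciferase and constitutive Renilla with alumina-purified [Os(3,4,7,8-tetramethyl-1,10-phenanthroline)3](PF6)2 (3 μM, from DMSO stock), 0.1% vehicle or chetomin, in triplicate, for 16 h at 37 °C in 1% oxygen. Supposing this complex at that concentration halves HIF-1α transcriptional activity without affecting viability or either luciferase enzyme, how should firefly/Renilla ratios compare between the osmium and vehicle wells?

The ratio will follow transcription provided that firefly made before treatment has largely gone. Its half-life in cells is roughly 3–4 h, so 16 h leaves only about 2–6% of an already small normoxic pool. Even allowing a few hours for the medium to lose oxygen, most of the signal will reflect hypoxic expression with the complex present.

The coloured complex could absorb the two emissions unequally. However, a rough extinction coefficient of 20,000 per molar per centimetre gives an absorbance of only 0.02 at 3 μM over 3 mm. That is about 4% of the light against a 50% effect, and removing the medium should reduce it further.

Some firefly expression will also be independent of HIF-1α, coming from the basal promoter or HIF-2. If that were 10–20% of the hypoxic vehicle signal, halving the remainder would leave 55–60%, which only slightly softens the response.

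You should therefore expect the osmium wells to give a firefly/Renilla ratio about half that of vehicle, perhaps a little above half, with firefly falling and Renilla essentially unchanged. Chetomin should also lower the ratio.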